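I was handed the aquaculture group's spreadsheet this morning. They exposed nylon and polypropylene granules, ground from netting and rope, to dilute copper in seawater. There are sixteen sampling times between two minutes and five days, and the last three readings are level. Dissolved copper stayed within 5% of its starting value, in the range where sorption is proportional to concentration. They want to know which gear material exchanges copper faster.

I need a k that describes release and the late approach to the plateau, qe. The first readings may reflect something else, because flux runs high while diffusion layers form inside the polymer. If I force one exponential through zero, that burst could inflate k up to about tenfold without looking wrong. Nylon and polypropylene need not share the same bias, so I could even pick the wrong winner.

I'll drop (0,0) and fit q = qe − (qe − q0)exp(−kt), letting q0 stand for the burst. Those estimates will seed the fuller model:

dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)]

I'll integrate from q(0) = 0 with all parameters positive, trying several relaxation times τ and an initial rate r0 near q0/τ. If it consistently removes patterned early residuals, I'll use its k. If the burst ended before two minutes, the free intercept will do. If I can't separate the models, the group gets a range. Extra parameters help any fit, so I won't claim to have proved the mechanism.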